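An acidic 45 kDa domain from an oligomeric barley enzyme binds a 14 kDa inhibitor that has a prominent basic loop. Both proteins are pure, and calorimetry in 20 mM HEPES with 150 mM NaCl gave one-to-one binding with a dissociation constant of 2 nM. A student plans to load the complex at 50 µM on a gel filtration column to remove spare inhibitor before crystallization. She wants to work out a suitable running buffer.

The usual choice is buffer with 150 mM NaCl, whose flaw is that salt screens charged contacts while the column dilutes the partners. For weak, charge-driven pairs, this can force a start near 5 mM NaCl. Whether it matters here follows from mass action.

Let each partner have total concentration C and bound fraction f. Each is then free at C(1 − f), and the complex is present at Cf, giving Kd = C(1 − f)²/f. When C greatly exceeds Kd, the unbound fraction is approximately √(Kd/C).

Allowing tenfold dilution makes C about 5 µM. With a Kd of 2 nM, only about 2% is unbound. Crucially, that Kd was measured in 150 mM NaCl, so it already includes the screening. This complex tolerates salt, and removing it would only invite adsorption and nonspecific binding.

She should therefore run the column in her calorimetry buffer, load the enzyme domain with a modest excess of inhibitor, and pool the early peak after confirming both proteins by SDS-PAGE.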